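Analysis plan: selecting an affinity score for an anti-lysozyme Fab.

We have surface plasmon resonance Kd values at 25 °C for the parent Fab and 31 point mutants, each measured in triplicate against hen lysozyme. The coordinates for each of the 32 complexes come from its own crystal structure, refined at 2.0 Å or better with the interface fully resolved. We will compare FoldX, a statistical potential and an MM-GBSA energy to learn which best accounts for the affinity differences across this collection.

The usual approach is to run every score on one set of structures and keep whichever correlates best with experiment. Its flaw appears when the structures are modeled from a template, because the result then reflects the building program as well as the score. A useful score can look poor on one program's models, so a second builder is needed before rejecting it. Here, every complex has its own experimental structure with a complete interface. No builder predicted the mutant conformations, and we will make the direct comparison.

1. We will convert each Kd, in molar units, to ΔG = RT ln Kd, with RT = 0.592 kcal/mol. The triplicates will give a mean and standard error for each complex.

2. We will reserve eight mutants spanning the affinity range before calculating any scores.

3. We will apply the same rules for protonation, waters and alternate conformations to all structures, then run each score with its own preparation step, including side-chain repair for FoldX.

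4. We will calculate each score's Pearson correlation with ΔG on the remaining 24 complexes and inspect the scatter plots for influential points. With one antigen, there are no groups to pool.

5. We will estimate the limit imposed by assay noise. To do so, we will add independent Gaussian errors, sized to our standard errors, to two copies of the ΔG values, correlate the copies, and average over 1,000 repeats.

6. We will resample the complexes with replacement 2,000 times, using the same draws for all scores, to obtain 95% intervals for differences in correlation.

7. We will check the leading score on the reserved mutants, recognizing that eight provide only a coarse test.

If the intervals include zero, we will report the comparison as unresolved. Our conclusions will apply to the scoring of these crystal structures.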